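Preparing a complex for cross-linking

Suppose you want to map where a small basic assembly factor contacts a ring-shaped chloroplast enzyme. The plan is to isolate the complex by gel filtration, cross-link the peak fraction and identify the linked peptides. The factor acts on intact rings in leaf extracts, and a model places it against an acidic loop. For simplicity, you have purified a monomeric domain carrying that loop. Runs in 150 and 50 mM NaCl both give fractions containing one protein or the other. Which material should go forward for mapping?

None of these fractions will serve. Salt screens the attraction between charged surfaces while the column dilutes and separates the partners, and a lone domain lacks the ring's multiple contacts. Even 50 mM NaCl may be tenfold too much, because such a complex can hold at 5 mM yet mostly separate at 10 mM. That narrow window rests on one protein pair, so locate yours by raising the salt gradually.

First dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and equilibrate the column to match. Add the smaller partner in twofold molar excess, leave for five minutes on ice, and inject only if nothing precipitates. Look for co-elution by SDS-PAGE against runs of each protein alone. Free factor may stick to the resin, which is an acceptable loss but no evidence of binding.

Before cross-linking, confirm the complex by native mass spectrometry near 5 mM ammonium acetate. Low salt favors nonspecific contacts, so the resulting map will still need testing under physiological conditions.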